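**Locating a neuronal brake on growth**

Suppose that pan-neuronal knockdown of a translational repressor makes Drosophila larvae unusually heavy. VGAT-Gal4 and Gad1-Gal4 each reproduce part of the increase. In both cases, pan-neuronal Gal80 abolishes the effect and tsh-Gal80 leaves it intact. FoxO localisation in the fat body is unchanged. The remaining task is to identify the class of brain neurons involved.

The customary reading is that two GABAergic drivers confirm each other, but they may be acting through different cells. Their larval patterns differ, and each only partly matches GABA staining. Crucially, the common VGAT-Gal4 line includes the growth-regulating insulin-producing cells (IPCs), while Gad1-Gal4 does not. Because IPCs are brain neurons, they would give exactly these Gal80 results. Unchanged FoxO cannot clear them, since they appear to influence size by other routes too.

Begin by staining each driver's reporter pattern for Ilp2 and GABA at the stage when weights diverge. Knock down the repressor with Ilp2-Gal4. Then remove IPCs from the VGAT-Gal4 knockdown using Ilp2-LexA and LexAop-Gal80, weighing each sex against matched controls with and without subtraction.

A return to normal mass implicates IPCs, while undiminished overgrowth points elsewhere. An intermediate mass suggests several sites, provided staining confirms that IPCs have regained the repressor.

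Only these tests will show whether this gene acts in IPCs. Report a requirement in "Gad1-Gal4-expressing cells" until a GABA-validated intersection identifies the responsible subset.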